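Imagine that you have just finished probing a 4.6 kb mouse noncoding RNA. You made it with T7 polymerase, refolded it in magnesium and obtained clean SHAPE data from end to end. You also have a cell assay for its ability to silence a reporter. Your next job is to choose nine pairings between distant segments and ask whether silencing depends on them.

Now, what did the reagent see? Mostly the commonest structure in your tube. A fleeting but essential helix can look reactive, so the software penalizes it, and more sampling or nudged parameters may never bring it back. So compute two full-length folds without distance limits, one with your data and one without. Take the three most probable shared helices and the three most probable unique to each fold. Don't mark down the unrestrained picks for reactivity or local partners. This allocation is unproven, and rescue by compensatory mutations will tell you which picks hold up.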